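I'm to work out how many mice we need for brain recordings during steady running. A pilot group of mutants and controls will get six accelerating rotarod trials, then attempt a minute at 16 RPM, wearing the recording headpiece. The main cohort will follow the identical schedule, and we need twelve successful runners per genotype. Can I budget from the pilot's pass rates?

The headpiece could upset balance, but the pilot mice wear it too. I do notice that the measurement follows repeated exposure, which can weaken a challenge's effect. Zebrafish kept in a kinase inhibitor can regain the target's activity, possibly through feedback, so late samples hide the early suppression. Likewise, accelerating trials may let mutants compensate and pass for normal at fixed speed.

That would mislead me only if I wanted to infer untrained coordination. I want the fraction that can run after this exact training, and any benefit of practice will reach the main cohort as well.

I'll budget as usual, dividing twelve by each genotype's pass rate and allowing for sampling error. At 80%, that means fifteen each, plus spares.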